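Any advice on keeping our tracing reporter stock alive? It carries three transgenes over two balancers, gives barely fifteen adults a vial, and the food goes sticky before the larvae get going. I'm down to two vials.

Most likely there are too few larvae to work the food, so bacteria take over. Rescue the stock first, then lighten its genetic load.

1. Keep the flies dense. Put 10 to 15 females with several males on fresh, soft food, pooling adults if necessary. Score the surface and add a few grains of dry yeast.
2. Hold them at 22 to 25°C and about 60 percent humidity, since 18°C slows recovery. Transfer every three or four days without anesthesia, and add folded tissue as a dry perch.
3. Keep every old vial for about 20 days, because balanced flies often emerge late.
4. If slime persists, alternate with food containing about 50 µg/ml tetracycline for a generation, or rinse larvae in PBS and move them to fresh food.
5. Cross a few spare males to healthy double balancer virgins now. This preserves the transgenes and lets you rebuild using the markers.

Check the eggs after two days. If few hatch, suspect fertility or genotype and prioritize the outcross, remembering that two balancers leave only about a quarter of the progeny viable if both transgene chromosomes are homozygous lethal.

Once numbers recover, drop a balancer wherever homozygotes are healthy, or maintain two simpler stocks and combine them for experiments. Ask the source lab for a backup today, too.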